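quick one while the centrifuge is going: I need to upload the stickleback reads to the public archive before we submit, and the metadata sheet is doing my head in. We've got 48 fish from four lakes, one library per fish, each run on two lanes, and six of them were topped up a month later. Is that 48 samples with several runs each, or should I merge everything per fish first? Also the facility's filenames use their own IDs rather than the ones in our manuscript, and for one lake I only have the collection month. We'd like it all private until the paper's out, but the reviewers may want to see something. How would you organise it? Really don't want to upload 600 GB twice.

Register 48 samples with several runs each, and don't merge, since separate lanes let people check for batch effects. Use one project, with one BioSample and one experiment per fish. That makes 102 runs if each top-up was one lane, with paired files in the same run. Top-ups only need a new experiment if the library or instrument model changed.

- Use your manuscript IDs as sample names and the facility IDs as library names. The sheet links files to samples, so you needn't rename anything.
- Year and month, such as 2023-06, is a valid collection date.
- Add a fish ID attribute, because NCBI rejects samples that differ only by name.
- Set a generous release date, which you can change later, and check that it covers the samples as well as the reads.
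- NCBI's SRA offers a reviewer link showing the metadata. That and the accession usually suffice, and you can share reads privately through the editor if asked.

Before uploading, make one list of filename, fish, lane and MD5 checksum, and check it against the facility's sheet, especially for those six fish. Then send the gzipped FASTQs straight from the server with Aspera or resumable FTP, and finish the submission promptly, as staged files expire. Metadata mistakes can be corrected afterwards without sending the 600 GB again.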